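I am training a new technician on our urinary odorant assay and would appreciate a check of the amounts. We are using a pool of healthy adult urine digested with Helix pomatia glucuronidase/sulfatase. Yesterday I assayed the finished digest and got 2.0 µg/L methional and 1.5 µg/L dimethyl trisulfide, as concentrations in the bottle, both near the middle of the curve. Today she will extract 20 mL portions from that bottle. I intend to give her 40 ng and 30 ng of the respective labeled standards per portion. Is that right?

Yes, use those amounts. Spikes go wrong in this assay when someone sizes them from untreated urine and assumes that compounds without a conjugation site will stay put. The snail preparation can raise both of your analytes tenfold or more, which pushes such samples off the curve. Your figures were measured on the finished digest, so they already include that rise, and no further multiplier belongs in the calculation.

Have her follow the ordinary procedure.

1. Mix the closed bottle gently and withdraw 20 mL.
2. Add concentration × volume of each standard. That is 2.0 ng/mL × 20 mL = 40 ng for methional and 1.5 ng/mL × 20 mL = 30 ng for dimethyl trisulfide.
3. Stir with dichloromethane for 30 minutes and isolate the volatiles by solvent-assisted flavor evaporation.
4. Quantify on your usual curve, expecting analyte-to-standard ratios close to 1:1.

Compare her results with yesterday's on the same basis, per liter of digest, using your normal precision limits.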